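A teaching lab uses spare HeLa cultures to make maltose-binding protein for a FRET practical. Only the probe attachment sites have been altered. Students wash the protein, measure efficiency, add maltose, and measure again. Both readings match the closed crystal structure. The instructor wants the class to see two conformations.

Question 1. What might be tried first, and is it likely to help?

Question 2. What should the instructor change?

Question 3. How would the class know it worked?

Answer 1. Most people would wash longer. However, MBP from mammalian cells can apparently hold an endogenous ligand through extensive washing and ion exchange, even though maltose itself leaves readily.

Answer 2. Weaken the pocket with W340A, then close it with 10 mM maltose. The mutant's Kd is about 280 µM, so [L]/(Kd + [L]) gives 97% occupancy.

Answer 3. Sugar-free protein should now read open, and maltose should produce a saturable shift of roughly the predicted size. This check is essential because the scant evidence for carryover comes from another cell line.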